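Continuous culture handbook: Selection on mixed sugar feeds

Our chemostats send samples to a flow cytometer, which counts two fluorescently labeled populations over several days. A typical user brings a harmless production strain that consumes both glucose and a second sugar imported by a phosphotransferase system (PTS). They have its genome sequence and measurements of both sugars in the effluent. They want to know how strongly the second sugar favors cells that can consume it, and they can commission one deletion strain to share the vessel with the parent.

1. Commission an in-frame deletion of the earliest pathway-specific enzyme after uptake for which the genome offers no likely replacement. Removing the transporter can leave the pathway supplied by other PTS transporters, so the cytometer may show a steady population ratio simply because both strains are feeding. For an E. coli sorbose feed, choose the reductase gene sorE, since cells without sorAM can still grow on sorbose. This has not been established across strains or feed concentrations, which is why the following checks precede every run.

2. Hold washed cells for about 72 hours in batch medium containing only the test sugar as carbon, with parent and no-carbon controls. Slow consumption can stay invisible for 48 hours yet matter during a long run.

3. Measure sugar sensitivity in separate broth cultures of each strain, because the cytometer counts cannot distinguish an unfed mutant from an inhibited one. Compute R = growth-curve area with sugar / area without. Relative to replicate variation, a mutant value near one supports a clean block. A higher value suggests continued consumption, especially if pH falls. A lower value shows inhibition, possibly from accumulated sugar phosphate.

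4. If the mutant is inhibited, titrate the sugar to find a level that spares it while benefiting the parent. Measure the concentration in the vessel too, because consumption makes it lower than in the feed.

5. Confirm normal glucose growth and rescue with an intact gene copy, so that unrelated damage is not credited to the pathway.

6. Run mixed vessels on glucose with and without the second sugar. Divide the final mutant-to-parent count ratio by the starting ratio. This competitive index should stay near one on glucose alone, which checks for costs of the labels or deletion.

7. If inhibition could not be removed, report selection as lost nutrition plus sugar sensitivity, because attributing it all to feeding overstates the sugar's nutritional value.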